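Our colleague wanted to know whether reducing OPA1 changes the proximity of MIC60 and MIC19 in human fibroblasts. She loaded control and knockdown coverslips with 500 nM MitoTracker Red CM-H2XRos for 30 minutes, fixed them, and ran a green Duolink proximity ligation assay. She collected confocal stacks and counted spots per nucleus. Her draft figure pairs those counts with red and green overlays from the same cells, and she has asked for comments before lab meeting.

Taking these counts at face value could credit OPA1 with a difference caused by the stain. This MitoTracker can reduce the number of spots detected. Identical loading is no guarantee of equal loss, since uptake depends on membrane potential, which the knockdown may alter.

She should repeat the experiment with two parallel sets per condition, leaving the counting set and its negative controls free of dye. Both sets go through the assay together. Counts come from whole-cell maximum projections of the unstained set, using one threshold chosen from the controls. The stained set shows location in single planes and supplies mitochondrial volume per cell, although immunofluorescence on extra coverslips is the better measure of content if potential differs. If content changes, she should also divide mean dye-free counts by mean content.

Her existing images remain useful for location, but their counts cannot be corrected, because the evidence is limited and the size of the loss is unknown. She can measure it in each condition as one minus the ratio of stained to unstained counts, imaged identically.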